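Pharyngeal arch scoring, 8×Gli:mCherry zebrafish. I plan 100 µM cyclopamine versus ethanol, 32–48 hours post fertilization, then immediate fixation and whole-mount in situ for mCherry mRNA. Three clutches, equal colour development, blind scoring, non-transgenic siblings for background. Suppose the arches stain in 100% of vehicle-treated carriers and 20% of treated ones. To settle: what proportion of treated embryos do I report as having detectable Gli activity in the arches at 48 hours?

The main thing to check is whether staining means the same in both groups. Vehicle embryos keep making reporter mRNA, whereas treated ones could be showing transcripts made before 32 hours. Equal colour development wouldn't cancel that, and non-transgenic siblings couldn't reveal it. However, you are waiting 16 hours and detecting the message, which avoids the long-lived mCherry protein. Assuming a rough half-life of two to three hours, and allowing an hour or two for inhibition to take hold, only about 1–4% of the starting message would remain, further diluted by arch growth. Carryover would need an unusually stable transcript or very strong starting expression to give clear staining. Nothing here points to that, and with four in five treated carriers blank, the old message evidently can clear within your window.

The other possible mismatch is the denominator. If treated embryos included unrecognised non-carriers, those would be counted as successfully inhibited. But your figures refer to carriers, and 100% staining in the vehicle group shows that you are identifying them reliably. Provided you choose them the same way before allocation, for example by fluorescence, this isn't a concern.

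Report 20% of treated carriers as having detectable Gli reporter activity in the arches at 48 hours, against 100% of vehicle-treated carriers, and give the counts for each clutch. No correction for leftover mRNA is warranted. State that the readout is mCherry mRNA by in situ hybridization, so it reflects recent transcription, and that the negative 80% are below the detection threshold, which need not mean zero activity.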